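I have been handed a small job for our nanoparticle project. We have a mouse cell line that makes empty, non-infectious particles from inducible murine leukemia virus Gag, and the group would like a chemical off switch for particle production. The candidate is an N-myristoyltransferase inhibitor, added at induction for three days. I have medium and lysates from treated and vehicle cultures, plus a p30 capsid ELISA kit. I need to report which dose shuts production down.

First I must separate particles from free protein. I will clear the medium, save some for ELISA, pellet the rest through 20% sucrose (120,000 g, one hour, 4°C), and blot equal proportions for Gag. At nontoxic doses, I will divide total, pelleted and cellular Gag by their vehicle values, then choose the dose from the pellets. ELISA also counts soluble Gag, which apparently can leave cells when assembly fails, so p30 could rise while particles vanish. That expectation comes from HIV-1 Gag, and comparing both readouts will show whether it holds here.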